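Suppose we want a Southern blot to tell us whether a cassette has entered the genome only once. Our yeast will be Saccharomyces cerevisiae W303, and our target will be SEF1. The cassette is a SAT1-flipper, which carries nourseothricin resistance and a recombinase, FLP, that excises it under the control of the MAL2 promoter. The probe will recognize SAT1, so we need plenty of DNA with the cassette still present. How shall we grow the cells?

You will be tempted to set up a big flask with nourseothricin. However, W303 cells with this cassette at SEF1 grow poorly in nourseothricin broth, although they grow on agar containing the drug. You risk a tiny pellet and, worse, the mistaken conclusion that your clone is wrong. Perhaps the promoter leaks and cells keep losing the cassette, or perhaps one SAT1 copy gives too little resistance in liquid. Both are only guesses.

So we begin on solid medium. Select and propagate on YPD agar, that is, yeast extract, peptone and dextrose, with 10 or 75 µg/mL nourseothricin. Use a dose at which the parent cannot grow, and establish by PCR that the clone is correct.

Because a blot takes a lot of cells, we then ask whether any selective broth will serve. Start the clone and its parent at equal density in YPD with 0, 10 and 75 µg/mL drug, and streak both on matching plates. Read the optical densities tomorrow and the plates in two to three days. If some dose stops the parent and lets the clone grow well in liquid, scale that up.

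What if selection works well only on agar? We keep the clone, and our first attempt at a larger harvest is to scrape patches from selective plates. Measure the DNA to see whether that gives enough.

If you still need a flask, dilute a drug-free culture of the clone and plate equal volumes with and without drug. To look for excision, run PCR on single colonies from the drug-free plate, using primers on either side of the cassette. Then let the counts decide. When they are similar, make your DNA from a short drug-free culture. When the drug plate has far fewer colonies, collect your cells from selective agar.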